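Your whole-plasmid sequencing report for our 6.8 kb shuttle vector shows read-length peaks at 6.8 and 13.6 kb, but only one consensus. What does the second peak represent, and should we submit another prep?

The 13.6 kb peak is almost certainly a plasmid dimer, meaning two copies of your vector joined head to tail in one circle. You don't need to submit another prep if the consensus matches your expected sequence.

Dimers form by recombination in E. coli, especially in recA-positive strains. Both halves have the same sequence, so their reads collapse into a single 6.8 kb consensus. An unrelated plasmid would usually give a second consensus or many unmapped reads. To check, align a few 13.6 kb reads to your reference, which each should cover twice.

What to do next depends on your use:

- For routine cloning or transformation with a minor dimer peak, use the prep as it is.
- If the dimer dominates or you need monomer, transform a little DNA into a recA-deficient strain such as DH5α, and screen four to six colonies by running uncut minipreps on a 0.7% gel.
- If every colony carries dimer, gel purify the supercoiled monomer band from the original prep and transform that.

Compare uncut samples with a supercoiled ladder or known monomer, bearing in mind that nicked monomer can run near supercoiled dimer. A single-cutter digest won't distinguish them, because both give a 6.8 kb band. Peak heights are also only a rough guide to abundance, since library preparation and sequencing have length biases.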